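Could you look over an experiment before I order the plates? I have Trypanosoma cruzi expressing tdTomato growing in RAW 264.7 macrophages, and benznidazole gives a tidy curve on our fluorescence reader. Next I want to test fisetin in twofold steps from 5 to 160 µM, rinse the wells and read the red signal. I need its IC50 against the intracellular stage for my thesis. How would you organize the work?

Infect and treat chamber slides alongside your plates, and take the IC50 from those. Fisetin is a flavonol aglycone, and at tens of micromolar it can give macrophages a red background that rinsing and subtracting blanks may leave behind. That light looks like surviving parasites, and your benznidazole curve cannot rule it out.

1. Pick the endpoint from an untreated time course.
2. Fix the slides, stain with Giemsa and count amastigotes in 200–500 macrophages per culture under oil.
3. Multiply the percentage of infected cells by the mean amastigotes per infected cell. With this index, calculate inhibition as 100 × (1 − treated/vehicle), then fit by nonlinear regression.
4. Read washed, uninfected macrophages at every fisetin dose. Reject fluorescence wherever their background exceeds vehicle variation or infected wells brighten with dose.
5. Measure host toxicity over the same exposure and report CC50/IC50. A ratio near or below one suggests host damage.

The evidence for this interference is limited and comes from Leishmania cultures, so let step 4 establish where it starts in yours.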